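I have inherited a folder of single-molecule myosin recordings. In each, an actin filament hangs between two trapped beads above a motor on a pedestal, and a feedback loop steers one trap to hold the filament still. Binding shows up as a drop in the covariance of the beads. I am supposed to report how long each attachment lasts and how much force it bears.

The feedback loop catches my attention. With it running, covariance can jump for a few milliseconds mid-attachment, even reaching the unbound level, so I could count one interaction as several short ones.

I will ask two questions of every gap. Is it shorter than twice my covariance window? Does force on the steered bead stay away from baseline throughout? Two yeses mean I merge its neighbors. Otherwise they stay separate, which protects real rebindings. Near zero force I must inspect the trace myself. Duration cutoffs and measurements come afterward, since deleting fragments cannot restore an attachment.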